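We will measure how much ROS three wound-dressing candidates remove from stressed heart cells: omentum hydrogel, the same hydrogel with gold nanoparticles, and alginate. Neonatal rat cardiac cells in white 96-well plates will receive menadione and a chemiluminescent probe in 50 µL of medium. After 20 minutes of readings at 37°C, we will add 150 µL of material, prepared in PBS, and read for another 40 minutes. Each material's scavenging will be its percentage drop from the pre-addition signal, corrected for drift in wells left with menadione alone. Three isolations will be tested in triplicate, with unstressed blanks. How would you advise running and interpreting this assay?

I start with what the addition does besides scavenging. Going from 50 to 200 µL dilutes menadione, probe and glucose fourfold, and it can cool the well and lengthen the oxygen diffusion path. Light output needn't fall exactly fourfold, since the reader sees the whole well and a gel may mix poorly, but I would expect a substantial, sustained drop from PBS alone. The menadione-only wells receive nothing, so their drift cannot correct for it. This could easily be as large as the scavenging itself.

Next I ask what the materials do to the light. Gold nanoparticles absorb across the blue and green, where common chemiluminescent probes emit, and a white well reflects photons through the material repeatedly. An absorbance of just 0.1 removes about 20% in one pass, so a visibly tinted gel could win without removing any extra ROS. Gold can also catalyse luminol-type reactions, which would push the other way. Unstressed blanks have too little signal to reveal either effect.

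I also wonder about consistency: omentum hydrogel sets at 37°C, while alginate may stay largely liquid, so they won't dilute or exchange reagents alike. That probably matters most for small differences between them.

As written, I expect all three to look like scavengers, with gold probably flattered, so I wouldn't interpret the percentage drops. I would add 150 µL of warmed PBS to matched stressed wells, include menadione and probe at their starting concentrations in every addition, and divide each material's post/pre ratio by the PBS ratio. I would measure optical loss for each material using an ROS-independent light source of similar colour in the same plates, and include a probe-appropriate SOD or catalase control. I would claim scavenging only for the reduction left after both corrections, confirmed by assaying peroxide in medium separated from the material.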